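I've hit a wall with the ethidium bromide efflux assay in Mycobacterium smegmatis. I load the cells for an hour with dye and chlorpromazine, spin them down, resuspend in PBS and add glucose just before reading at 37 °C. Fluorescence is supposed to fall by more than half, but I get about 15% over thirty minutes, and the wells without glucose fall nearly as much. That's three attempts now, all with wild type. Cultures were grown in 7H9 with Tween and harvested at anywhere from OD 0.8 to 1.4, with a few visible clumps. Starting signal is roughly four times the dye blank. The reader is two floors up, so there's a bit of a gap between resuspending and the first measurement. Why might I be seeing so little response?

Most likely, much of the efflux happens on the stairs. Once chlorpromazine is removed, cells can pump using their own reserves, which also explains the small glucose effect. Carry the pellets on ice, resuspend beside the prewarmed reader, take a brief baseline, then add glucose to 0.4% and read every minute.

Keep chlorpromazine in one glucose-free aliquot throughout. If it starts much higher than the others, you're losing dye before reading. If it's equally low, loading is poor, so follow uptake to a plateau and titrate the dye, keeping both compounds at or below half their MICs.

Older, clumpy cultures won't help, so harvest at OD 0.6 to 0.8 and include 0.05% Tween 80 in the PBS. If glucose still adds little, starve the washed cells for an hour before loading.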